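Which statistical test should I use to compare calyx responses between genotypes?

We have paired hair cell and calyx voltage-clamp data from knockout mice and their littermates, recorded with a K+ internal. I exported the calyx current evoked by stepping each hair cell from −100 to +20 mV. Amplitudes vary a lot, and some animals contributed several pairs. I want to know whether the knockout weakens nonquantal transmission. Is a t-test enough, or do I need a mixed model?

Go back to the unsubtracted hair cell trace behind each exported value and confirm that it still shows membrane capacitance and voltage-gated currents. You want capacity transients for ±10 mV steps around −100 mV, a curved current-voltage relation, and tails on repolarization. If the transients have disappeared and the relation is linear through the origin after offset correction, the seal was lost. A holding current near −10 nA at −100 mV is another giveaway.

This matters because your step to +20 mV would then push K+ straight from the pipette onto the calyx, giving a convincing two-component response. If one genotype holds seals less well, that alone could create or mask a difference, and neither test would reveal it.

For corroboration, look for mirror-image calyx jumps at the start and end of the step. Also fit the calyx's relaxation to its own +10 mV step. Agreement with the evoked time constant to roughly 10% favors the artifact.

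Screen blind to genotype, drop failed or unverifiable sweeps, and report exclusions for each group. Then use a mixed model with animal as a random effect.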